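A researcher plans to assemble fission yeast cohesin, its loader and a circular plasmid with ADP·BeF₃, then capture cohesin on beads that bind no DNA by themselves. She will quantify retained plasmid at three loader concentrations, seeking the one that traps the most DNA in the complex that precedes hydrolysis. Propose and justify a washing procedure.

Model answer: Plasmid sticking directly to the support is the familiar worry, but these beads do not bind it. A subtler issue is that DNA retention is being scored in a reaction that cannot finish. Early signs exaggerate success whenever the claim concerns a later step. Here, the loader and Smc3 encircle DNA before ring entry, and neither cold salt nor linearization separates that state from completed loading. A claim about loading would require 60 minutes in high salt at 32°C to remove it.

This researcher, however, wants the pre-hydrolysis complex itself. No further step lies between her signal and her conclusion, and the standard cold procedure preserves that enclosure on circular DNA.

She should capture at 4°C, give one cold wash in 750 mM NaCl and three in 500 mM, rinse in about 100 mM, and elute. She can then choose the loader concentration retaining the largest share of input.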